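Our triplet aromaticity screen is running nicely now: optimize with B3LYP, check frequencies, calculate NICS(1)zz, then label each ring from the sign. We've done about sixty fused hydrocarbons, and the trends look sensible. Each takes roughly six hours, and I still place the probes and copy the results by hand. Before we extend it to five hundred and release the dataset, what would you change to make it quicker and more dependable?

I would first stop labeling by sign alone, because B3LYP can make nonaromatic triplet rings look antiaromatic, even with S squared near 2.

1. Rerun NICS for your sixty with UHF, which usually errs the other way, at the same geometry and basis. Accept labels where both clearly agree. Call rings near zero, or with modest values straddling it, probably nonaromatic, and flag other disagreements. These biases are uncertain beyond small acenes at ground-state geometries, so benchmark a few small cases against full π space CASSCF.
2. Script the probes with RDKit and NumPy, placing them 1 Å above and below each fitted ring plane. Extract the shielding along that ring's normal, and test against your manual results.
3. Preoptimize with xTB, use 6-31G(d) for geometries and frequencies, and reserve 6-311+G(d,p) for NICS. Submit job arrays.
4. Automatically flag instability, imaginary frequencies and B3LYP S squared above 2.1.
5. Release coordinates, both methods' full tensors and settings so that others can relabel.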